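A purification tag of about 20 kDa on the inner tail of the A2A adenosine receptor leaves antagonist binding intact. Yet the receptor needs far more agonist to signal, probably because the tag gets in the way of its G protein.

In synthetic peptide fibers, two components can look more or less mixed depending on which carries which dye. The dyes probably upset each component's interactions unequally. In both examples, something added for the experimenter's convenience alters the property under study.

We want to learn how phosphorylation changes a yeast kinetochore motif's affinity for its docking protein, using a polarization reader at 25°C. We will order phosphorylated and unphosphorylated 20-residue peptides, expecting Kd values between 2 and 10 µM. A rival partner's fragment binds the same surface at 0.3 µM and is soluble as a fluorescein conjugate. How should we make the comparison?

The obvious design would put a label on top of the very modification being tested. Added bulk or charge can affect two related molecules differently, so using the same label need not cancel the bias.

| Part | Receptor | Fibers | Our assay |
|---|---|---|---|
| Carrier | A2A | Components | Both peptides |
| Addition | Tag | Dyes | Fluorescein |
| At risk | Signaling | Apparent mixing | Solubility, apparent affinity |

If labeling made either peptide insoluble, we could invent or miss a phosphorylation effect, in a direction we can't predict. Moving the tag to the receptor's outer end may restore its signaling, but distance from a motif doesn't ensure solubility, and these peptides bind weakly anyway.

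Let the tighter rival be the tracer, and leave both peptides of interest unlabeled. Establish its solubility and Kd, then mix 40 nM with 0.32 µM docking protein. Titrate each peptide to about twenty times its expected inhibition constant, up to 200 µM. Require sigmoidal displacement, and compare affinities from full competitive fits, since IC50 values overstate the constants.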